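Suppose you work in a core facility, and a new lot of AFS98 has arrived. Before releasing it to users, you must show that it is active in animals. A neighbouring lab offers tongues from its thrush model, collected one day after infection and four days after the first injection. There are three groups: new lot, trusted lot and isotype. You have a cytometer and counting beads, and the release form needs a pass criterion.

Most of you would write, "Macrophages disappear." With these samples, that rule could reject both lots. What CSF1R blockade removes depends on the organ. In the acutely infected tongue, a few days of it takes away Langerin⁺ dendritic cells, yet the Langerin⁻ macrophage-like population remains close to its control size.

So write this instead: the new lot must reduce Langerin⁺ cells about as well as the trusted lot does.

How do you measure that? Include trypsin with your collagenase and DNase, because the cells you need sit inside the epithelium. Select live cells bearing CD45, CD11c and MHCII, and plot Langerin against CD11b. Use the beads to obtain Langerin⁺ cells per tongue, then divide each lot's mean by the infected isotype mean. Both ratios should be small.

And resist calling everything CD64-bright a macrophage. Here the Langerin⁺ cells are bright too, although they express the dendritic cell factor Zbtb46.

Keep that trusted lot in the comparison, because the evidence behind this pattern is slim. For longer dosing or healthy tongues, establish the pattern again.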